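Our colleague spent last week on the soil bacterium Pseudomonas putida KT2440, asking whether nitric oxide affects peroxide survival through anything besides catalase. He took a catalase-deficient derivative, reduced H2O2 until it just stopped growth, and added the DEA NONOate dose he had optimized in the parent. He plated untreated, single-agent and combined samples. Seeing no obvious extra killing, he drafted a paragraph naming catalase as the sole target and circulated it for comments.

The controls are appropriate, but the conclusion needs a lower donor dose. An optimum found in the parent may mainly reflect the large amount of NO needed to inhibit catalase. In E. coli K-12, a second route to sensitization, respiratory blockade, saturates at far lower exposure, and excess NO protects against peroxide. A catalase mutant can thus respond at 0.06 mM donor yet appear indifferent at 0.6 mM. His design cannot distinguish that cancellation from the absence of another target.

Those concentrations and that balance may not transfer to P. putida. He should measure the least donor that stops the mutant's oxygen consumption, then test one, two and five times that amount alongside zero and his original dose. Each should be crossed with no peroxide and with half, one and one and a half times his bacteriostatic concentration.

Using surviving fractions S, he should compute I = log10[S(both) / (S(donor) × S(H2O2))]. Reliably negative values at low doses would overturn his paragraph. If none appear anywhere, he can report that no further target was detectable.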